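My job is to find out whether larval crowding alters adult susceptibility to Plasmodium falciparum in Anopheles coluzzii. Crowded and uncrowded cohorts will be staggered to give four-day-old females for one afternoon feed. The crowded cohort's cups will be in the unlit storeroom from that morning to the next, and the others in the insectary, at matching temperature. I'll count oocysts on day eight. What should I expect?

Crowding slows development, but the staggered start already removes the age difference.

I'm less comfortable that rearing history also decides where the adults wait. If a later condition follows an earlier treatment exactly, the measurement contains both effects, and I'd attribute their sum to the one I meant to study.

The storeroom adds darkness to crowding. It should push that cohort's infection upward, either inventing greater susceptibility or hiding a real reduction. I can't predict the net result.

These mosquitoes have higher oocyst prevalence and intensity when kept dark from a few hours before feeding until morning. That is unexplained, and happens with similar meals at the same hour, so picking engorged females won't rescue the comparison. I'll house both cohorts together, dark for three hours before the feed, under foil during it and boxed for about 18 hours after, then return both to 12:12.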